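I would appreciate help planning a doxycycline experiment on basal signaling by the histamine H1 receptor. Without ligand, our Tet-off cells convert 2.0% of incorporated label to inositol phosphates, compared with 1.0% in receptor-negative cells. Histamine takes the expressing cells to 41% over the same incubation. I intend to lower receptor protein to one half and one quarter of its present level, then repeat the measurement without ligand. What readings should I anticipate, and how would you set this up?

You can scale the receptor-dependent signal with protein, which predicts readings of about 1.5% and 1.25%.

That calculation fails for receptors such as US28, whose constitutive activity seems to hold the pathway near its maximum, so that removing most of the protein has surprisingly little effect. Your histamine response rules out such a ceiling at baseline. The unliganded receptor adds one percentage point in a system that can deliver at least forty, leaving ample G protein, phospholipase C, and substrate capacity unused.

I would run it in the ordinary way.

1. Plate untreated cells, cells at your two doxycycline doses, and receptor-negative cells at matched density. Allow receptor levels to settle before the assay.
2. Label all wells together and keep your existing lithium chloride incubation, so the readings remain comparable with those you have. Include histamine in a few wells as a positive control.
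3. Blot matched wells within the linear range of detection to confirm R, the fraction of receptor remaining.
4. Express each reading as inositol phosphate counts divided by total incorporated label.
5. Calculate the expected reading as background + R × (untreated − background). Half expression gives 1.0 + 0.5 × 1.0 = 1.5%, and quarter expression gives 1.0 + 0.25 × 1.0 = 1.25%. Substitute your measured R if the doses miss their targets.
6. Subtract the same day's background, and report each condition as a fraction of the untreated value, with its uncertainty across independent experiments.

Put most of your effort into precision. Your lowest condition will sit only a quarter of a percentage point above background, so use the scatter in your existing wells to choose the number of replicates. Replicate the receptor-negative wells just as thoroughly, because their error enters every comparison.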